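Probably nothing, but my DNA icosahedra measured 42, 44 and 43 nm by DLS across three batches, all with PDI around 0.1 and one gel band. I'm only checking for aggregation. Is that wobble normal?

Yes, that's normal. A spread of 42 to 44 nm is only about 2% either side of the mean, which you could easily get by measuring one sample three times. With a PDI around 0.1 and a single gel band, you have no sign of aggregation. DLS is especially sensitive to large particles, so aggregates would usually show up as a clearly larger average, a rising PDI or a second peak in the intensity distribution.

Go ahead and use all three batches, and keep these traces as a baseline for checking them after storage or a buffer change.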